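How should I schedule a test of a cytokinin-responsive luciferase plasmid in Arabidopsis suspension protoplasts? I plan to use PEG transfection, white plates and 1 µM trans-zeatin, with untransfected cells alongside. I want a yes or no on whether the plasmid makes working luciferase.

**Best answer:** An inducible promoter runs a little before you induce it, and such remnants can mislead. A "kinase-dead" mutant of the enzyme LKB1, for instance, still restores some functions, probably through leftover activity.

In your cells, an overnight rest hides most cytokinin induction, probably under accumulated luciferase, even though endogenous genes respond. That is why people measuring induction add luciferin at about 6 hours and hormone at 7.

But the error requires a comparison between induced and uninduced reporter. Yours is between plasmid and no plasmid, so luciferase made before treatment answers your question just as well. Rest the cells overnight as usual, add zeatin and 200 µM luciferin, and look for light clearly above the untransfected wells.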